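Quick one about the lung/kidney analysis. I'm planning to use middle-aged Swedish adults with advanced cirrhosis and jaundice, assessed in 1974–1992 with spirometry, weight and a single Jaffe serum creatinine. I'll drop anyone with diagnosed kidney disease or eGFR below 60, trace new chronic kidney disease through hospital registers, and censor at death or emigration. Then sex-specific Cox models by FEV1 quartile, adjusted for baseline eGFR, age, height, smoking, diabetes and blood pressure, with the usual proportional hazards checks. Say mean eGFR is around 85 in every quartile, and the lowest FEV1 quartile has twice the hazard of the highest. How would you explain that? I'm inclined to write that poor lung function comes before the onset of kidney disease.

Jaffe creatinine in jaundiced patients is the sticking point. Bilirubin makes many versions of that assay read low, and advanced cirrhosis lowers creatinine further through muscle wasting and reduced creatine synthesis. Both inflate eGFR, potentially by tens of units, so someone recorded at 85 could have a true GFR below 60.

A similar error in every quartile would be less worrying, but that is unlikely here. Wasting and ascites also reduce FEV1, so your lowest quartile probably holds the sickest patients, with the most inflated eGFR. Equal means of 85 could therefore conceal worse kidneys in that group from the outset. Their existing disease would later reach the registers and be counted as new. Neither the cutoff nor adjustment for eGFR fixes this, since both use the same misleading measurement, and weight is a poor guide to muscle when there is ascites.

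That could plausibly account for much of a doubled hazard, as could severe liver disease damaging the kidneys later. I wouldn't write that poor lung function comes first. You can say that low FEV1 predicted a subsequent hospital diagnosis of chronic kidney disease in this cohort.

If records allow, adjust for bilirubin, albumin and ascites, and see whether the association survives excluding the first few years of follow-up. Establishing the order would need a better baseline, such as measured clearance or cystatin C from stored serum.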